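It is easy to read a flat KIM-1 level as proof that a compound spares cultured kidney tubules. Yet cells can die without releasing more of this injury marker, possibly because the compound impairs its shedding. Evidence that needs an extra step can vanish when that step fails.

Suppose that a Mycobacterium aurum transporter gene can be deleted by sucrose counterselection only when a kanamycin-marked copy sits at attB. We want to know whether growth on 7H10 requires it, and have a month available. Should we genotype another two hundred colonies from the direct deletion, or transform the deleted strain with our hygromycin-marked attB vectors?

Further genotyping repeats an indirect test, and repetition cannot reveal what a test systematically misses. As injury needs shedding to be seen, viability here needs the mutant to arise, compete and withstand sucrose. Failure at any stage could masquerade as essentiality.

In M. smegmatis, a deletion confined to merodiploids can nevertheless be viable alone. Suspect the same here and take the second route.

1. Transform the confirmed deleted strain separately with equal amounts of empty and gene-carrying vector.
2. Select on hygromycin alone, allowing time for slow growers.
3. Screen for kanamycin sensitivity, and verify nulls by PCR and Southern blot.
4. Compare swaps per microgram. Similar yields show dispensability and provide the null, while swaps only with the gene support essentiality. If neither swaps, use regulated depletion.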